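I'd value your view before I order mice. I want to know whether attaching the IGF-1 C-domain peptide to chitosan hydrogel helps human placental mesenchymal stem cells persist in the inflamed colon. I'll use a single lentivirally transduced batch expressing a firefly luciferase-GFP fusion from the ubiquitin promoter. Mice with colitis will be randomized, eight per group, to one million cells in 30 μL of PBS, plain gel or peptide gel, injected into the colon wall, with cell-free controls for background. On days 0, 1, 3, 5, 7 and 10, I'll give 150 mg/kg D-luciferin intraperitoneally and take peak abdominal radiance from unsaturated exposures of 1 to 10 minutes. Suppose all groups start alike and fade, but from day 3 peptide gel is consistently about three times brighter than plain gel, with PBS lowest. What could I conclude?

My first question is whether three times the light means more living cells. Firefly luciferase needs ATP and oxygen, and the enzyme turns over within hours, so dead cells soon stop contributing. One transduced batch, a constitutive promoter and unsaturated exposures expressed as radiance should keep output roughly proportional to viable cell number. Even a somewhat curved response would change the size of the difference while preserving the ranking.

I also wonder whether the peptide could raise the light per cell, by improving local perfusion and luciferin delivery or by reducing inflammation over the graft. Some contribution is plausible. To explain everything, though, it would have to triple the output at every session from day 3, between two otherwise matched gels that started alike. Taking the peak allows for differences in delivery time, and new vessels would be expected to develop gradually. I think a modest effect is much likelier than a sustained threefold one.

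I would therefore conclude that attaching the peptide improves the persistence of viable cells in the inflamed colon over these ten days, and that plain gel gives some benefit over PBS. I would report about threefold higher signal as an approximate measure of cell abundance, provided it remains clearly above the cell-free background. Since every group fades, this shows slower loss, without establishing lasting engraftment or therapeutic benefit, or separating survival from retention and proliferation. I would order the mice, and save the colons for GFP staining or human DNA measurement to confirm location and magnitude.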